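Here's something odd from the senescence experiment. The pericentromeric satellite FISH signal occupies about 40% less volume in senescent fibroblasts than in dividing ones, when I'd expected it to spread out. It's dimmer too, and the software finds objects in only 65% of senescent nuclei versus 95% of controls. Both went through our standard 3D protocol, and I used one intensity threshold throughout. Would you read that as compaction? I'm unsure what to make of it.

I wouldn't read it as compaction yet. My best bet is that the fixed threshold is missing dim signal. The same DNA packed into less space should look brighter per voxel and be easier to find, whereas yours is dimmer and undetected in a third of nuclei. Satellites are known to distend in senescence, and a spread-out array could leave only its brightest cores above threshold, giving exactly your result.

The next possibility is poorer hybridisation in the senescent cells, whose extra cytoplasm and matrix can hinder probe access. Their lipofuscin autofluorescence can also reduce contrast, particularly if the software subtracts background.

You can probably separate these using your existing stacks. View about 30 nuclei per group with the contrast turned up, including those with no detected objects, and look for faint threads or clouds. Then sum the FISH intensity across each whole DAPI mask, subtracting background but applying no threshold. Similar total signal spread more widely supports distension. Much lower total signal points towards poor labelling, although very diffuse signal is sensitive to the background estimate. Similar total signal in smaller, brighter objects would support compaction.

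For the reanalysis, use a measure that doesn't depend on absolute brightness, such as the smallest volume containing 70% of each nucleus's signal, and check that the conclusion holds at 50% and 80%. Report it both raw and relative to nuclear volume, since senescent nuclei are usually larger. Include every nucleus, because the missing 35% may be the most distended. Blind scoring as compact or distended is a good fallback if segmentation stays unreliable.

If total signal is down, repeat with a similarly labelled control probe to a non-satellite locus in a second colour, plus a no-probe sample of each cell state. If the control is also weak, extend the 0.5% Triton step to 20 or 30 minutes, or titrate a brief pepsin digestion, treating both groups alike. Avoid telomere probes as that control, since telomeres may have shortened.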